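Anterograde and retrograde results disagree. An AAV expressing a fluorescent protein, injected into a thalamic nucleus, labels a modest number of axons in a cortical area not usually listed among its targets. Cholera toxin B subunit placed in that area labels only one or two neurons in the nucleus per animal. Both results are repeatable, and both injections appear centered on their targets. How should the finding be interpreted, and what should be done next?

This is probably a real but sparse projection. A few thalamic neurons can branch into a fair number of axons, and cholera toxin labels cells inefficiently when they have few terminals at the deposit. The main alternative is AAV spread into a neighboring nucleus.

1. Recheck both sets of sections. If an adjacent nucleus contains many toxin-labeled cells and even a few AAV-labeled ones, suspect that source and repeat with a smaller injection.
2. Look for branches and boutons in cortex to exclude passing fibers.
3. Put a retrograde Cre vector in the cortical area and 30 to 50 nL of Cre-dependent reporter in the nucleus, including a no-Cre control. AAVretro labels some thalamocortical pathways poorly, so verify uptake from a known target.

If confirmed, report it as a minor projection.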